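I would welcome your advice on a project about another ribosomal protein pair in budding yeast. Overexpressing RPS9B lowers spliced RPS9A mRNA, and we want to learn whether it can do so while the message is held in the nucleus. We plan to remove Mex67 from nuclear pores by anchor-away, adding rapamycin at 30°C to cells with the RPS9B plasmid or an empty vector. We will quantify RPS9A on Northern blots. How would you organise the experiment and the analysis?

The usual approach is to compare the two plasmids after the block and take equal signals as loss of repression. That fails if the block has already removed most of the target. This happens to RPL22B in mex67-5 cells at 37°C, where deleting RRP6 makes repression visible again. Results differ between labs, and the effect isn't established for anchor-away, so let your own control choose the strain.

1. Sample empty-vector cells before rapamycin and at 15, 30, 60 and 120 minutes afterwards. Quantify spliced and unspliced RPS9A separately, normalising to SCR1.

2. Work out which times are late enough. The fraction of old cytoplasmic message remaining is roughly 2^(−t/h), where t is time since export stopped and h is the half-life. Three half-lives leave about an eighth.

3. Make the key decision from the spliced band at those times. If you could measure a severalfold drop from it, keep RRP6 and skip to step 6. If it is near the detection limit, an absence of repression would mean nothing.

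4. In that event, delete RRP6 in the anchor-away strain. Run it beside cells with only the export block and cells with only the deletion. Require both that the deletion raises spliced RPS9A under the block and that RPS9B, your known repressor, lowers it again. If either test fails, try a shorter treatment or another assay.

5. Repeat the time course in the new strain, and choose a harvest when its control still has ample spliced RNA.

6. Calculate repression as 1 − S(RPS9B)/S(empty vector), using normalised spliced signals from the same strain, treatment and time. Compare this with the value before rapamycin.

7. Confirm by in situ hybridisation that the message is retained in the strain you used. If it is, and repression persists, conclude that RPS9B can repress it in the nucleus.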